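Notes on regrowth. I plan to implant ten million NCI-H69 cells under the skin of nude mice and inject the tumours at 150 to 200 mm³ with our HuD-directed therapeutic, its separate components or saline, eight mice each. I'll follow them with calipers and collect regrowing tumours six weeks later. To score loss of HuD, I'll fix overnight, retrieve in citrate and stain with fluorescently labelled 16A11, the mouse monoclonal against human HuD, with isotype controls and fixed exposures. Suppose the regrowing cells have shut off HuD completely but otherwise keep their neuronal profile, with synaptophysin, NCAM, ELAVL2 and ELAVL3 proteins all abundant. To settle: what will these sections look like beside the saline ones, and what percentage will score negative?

My first thought is that cells without HuD should go dark, but the fluorescence only reports where 16A11 binds, so I need to ask what else carries its epitope. HuD is ELAVL4, and its close neuronal relatives are HuB, or ELAVL2, and HuC, or ELAVL3. Although 16A11 was raised against a HuD peptide, it recognizes all three, which is why it is sold as an anti-HuC/HuD neuronal marker.

If I take HuD away entirely, my regrowing cells still contain two abundant targets for the antibody, in the same compartments. To score negative, they would have to lose nearly all that signal too. Fixed exposures might reveal some dimming, depending on HuD's original share, but I couldn't distinguish that from partial downregulation. My isotype control will look clean and give no warning, because this is specific binding to a shared epitope.

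Could mouse immunoglobulin in the xenograft also light up? That mainly troubles anti-mouse secondary antibodies, and my primary is directly labelled, so I can set it aside.

I therefore expect the regrowing tumours to look much like the saline ones, with widespread nuclear and cytoplasmic staining, perhaps somewhat weaker. Close to 0% of viable tumour cells will score negative, although 100% have lost HuD, and I would wrongly rule out antigen loss. I need an antibody to a divergent region of HuD, validated on ELAVL4-knockout cells that retain ELAVL2 and ELAVL3 and are fixed the same way. I'll back that with ELAVL4-specific in situ hybridization or RT-qPCR, and freeze some tumour for mass spectrometry of HuD-unique peptides.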